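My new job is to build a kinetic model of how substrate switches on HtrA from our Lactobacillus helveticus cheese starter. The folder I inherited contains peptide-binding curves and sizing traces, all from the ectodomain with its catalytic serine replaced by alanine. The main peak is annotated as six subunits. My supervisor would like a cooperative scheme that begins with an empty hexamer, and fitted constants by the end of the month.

I should size the wild-type ectodomain before writing any equations. Every fitted constant will depend on the starting species, and our hexamer could be a product of the alanine substitution. If the real enzyme starts as a monomer, a six-site scheme might fit nicely while describing the wrong process.

I'll put the serine back, retain the same ends and tag, and collect every peak after nickel and sizing columns. Self-digestion may well be slight. Once I have a full-length band and β-casein cleavage (10 µM each, 37°C), I'll inject each variant alone at 10, 50 and 200 µM and divide apparent mass by sequence mass. A ratio a little above one suits a flexible monomer, and anything ambiguous goes to light scattering.

Would cleaning the old stock by refolding be quicker? Yes, but it only addresses bound peptides and cannot rule out the mutation. Nor can I fall back on a textbook trimer, given that Gram-positive ectodomains can be monomers.

The precedent is only one enzyme, so our two variants may agree. If they differ, the model starts from the wild-type state, and those binding curves need revisiting too.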